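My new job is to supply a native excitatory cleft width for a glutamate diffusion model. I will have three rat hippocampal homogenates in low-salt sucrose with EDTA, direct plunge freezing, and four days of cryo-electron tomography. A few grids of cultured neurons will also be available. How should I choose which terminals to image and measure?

The model describes whole cells, whereas most of my material will have been sheared off them. Finding two membranes still together tells me that some connection survived. It doesn't tell me that whatever set their spacing survived too.

I'd naturally favour thin synaptosomes carrying just an open scrap of postsynaptic membrane. Yet their clefts can be about 30% too wide, roughly 40 nm instead of 31, with a normal-looking postsynaptic density. Altered adhesion might explain that, though it is untested. I would give the model too much cleft volume and underestimate the glutamate concentration.

Terminals with a sealed postsynaptic compartment stay around 32 nm, so they are my better candidates. The evidence is narrow enough that I should verify this in our material.

I'll spin at 800 g for 10 minutes and freeze the supernatant, which holds both kinds. Before measuring, I'll follow every postsynaptic membrane through the volume and label it sealed, open or uncertain. I'll keep separate means and see whether the open-minus-sealed difference repeats across homogenates. If the sealed class matches our cultured synapses, its width goes into the model.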